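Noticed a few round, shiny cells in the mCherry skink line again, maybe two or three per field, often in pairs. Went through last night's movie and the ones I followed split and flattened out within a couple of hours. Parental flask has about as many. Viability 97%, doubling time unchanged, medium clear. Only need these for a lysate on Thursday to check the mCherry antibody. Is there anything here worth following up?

No, these are normal dividing cells. They round up and look shiny during mitosis, and the pairs are daughters that haven't spread yet. My movie shows them splitting and flattening, and the parental flask has just as many, so there's nothing to chase.

I'll carry on as usual and aim for 80 to 90% confluence on Thursday. It's worth lysing some parental cells at the same time and loading equal protein as the negative control for the antibody. Unfused mCherry should run at about 27 kDa, sometimes with smaller cleavage bands after boiling.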